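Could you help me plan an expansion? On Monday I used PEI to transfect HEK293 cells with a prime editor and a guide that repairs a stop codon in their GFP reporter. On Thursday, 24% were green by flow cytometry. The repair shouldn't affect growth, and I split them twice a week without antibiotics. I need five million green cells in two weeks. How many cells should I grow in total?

Remeasure every three days and size the expansion from the fraction at which the culture settles, because your 24% will probably fall. The repair is inherited, but repaired cells likely took up the most PEI and DNA, so they lag or die while their neighbors divide.

If they lose d doublings, a fraction p becomes p/[p + (1 − p)2^d]. One lost doubling would leave about 14%, so you would need roughly 37 million cells instead of 21 million. That is only an illustration, since evidence for the decline is limited and toxicity is unproven. Your real requirement is five million divided by the settled fraction.

Before blaming any drop on the repair, sort green and dark cells and let them recover. Mix green cells 1:1 with dark cells and, separately, with parental cells, then read them every three days for twelve days. Steady ratios implicate delivery.

If yield is inadequate, try a gentler reagent or integrate a puromycin-selectable editor with piggyBac. Drive an integrated editor with CAG, since CMV can perform poorly there, and check its expression before replacing the guide.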